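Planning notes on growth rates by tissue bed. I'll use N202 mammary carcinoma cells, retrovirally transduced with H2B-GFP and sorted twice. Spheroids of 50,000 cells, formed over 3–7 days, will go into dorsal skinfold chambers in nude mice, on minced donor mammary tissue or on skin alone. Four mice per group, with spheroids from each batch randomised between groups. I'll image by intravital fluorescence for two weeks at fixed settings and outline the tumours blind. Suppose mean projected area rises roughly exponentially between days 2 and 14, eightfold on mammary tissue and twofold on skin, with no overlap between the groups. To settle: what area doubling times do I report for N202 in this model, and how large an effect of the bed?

I'll start with the arithmetic. Days 2 to 14 span twelve days, in which an eightfold rise is three doublings and a twofold rise is one. Before adopting those rates, I want to check whether the label or the chamber could be setting them.

Could H2B-GFP slow division? A heavily expressed histone fusion might, but it is generally well tolerated, and the same sorted cells go onto both beds. To create this contrast, it would have to remove about two thirds of the growth rate on skin while sparing cells on mammary tissue. I see no reason for such a large, selective effect. The integrated construct also keeps being expressed, so division will not dilute the label away, and an outline is fairly insensitive to modest changes in brightness.

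Could the tumours run out of room or supply? At roughly 2 picolitres per cell, 50,000 cells occupy about 0.1 cubic millimetres, giving a spheroid around 0.6 mm across. An eightfold area increase takes that to about 1.7 mm, comfortably inside a window roughly 10 mm wide. The starting radius exceeds the usual oxygen diffusion distance of 0.1 to 0.2 mm, so vascular supply will matter, but that is part of the bed effect I want to measure. The roughly exponential curves also show no important plateau. Thickness may change differently on the two beds, which would matter for volume, but my stated endpoint is area.

I'll report area doubling times of about 4 days on mammary tissue and 12 days on skin, corresponding to rates of about 0.17 and 0.058 per day. The mammary bed gives a threefold higher area growth rate and fourfold greater expansion over days 2 to 14. I'll describe these as projected-area values for H2B-GFP N202 in this chamber model, with intervals from the individual mouse slopes.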